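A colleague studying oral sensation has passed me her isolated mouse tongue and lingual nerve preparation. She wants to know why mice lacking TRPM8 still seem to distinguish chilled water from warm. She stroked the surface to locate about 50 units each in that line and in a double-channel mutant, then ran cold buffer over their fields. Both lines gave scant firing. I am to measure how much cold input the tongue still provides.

I'll add a separate search with ice held just off the tissue, starting from 33–35°C, in both mutants and wild types. Stroking up 50 units can bypass a class as frequent as 6% (3/n), even one that responds to stroking. If those fibers fire vigorously, her data understate the remaining input and may hide a difference between lines. Starting warm keeps fibers with thresholds around 30–32°C detectable.

With rapid perfusion and finely split filaments, I'll move a 1 cm³ cube slowly over the surface, listening for sudden firing that fades on removal. I'll isolate each spot, establish that it is one unit, rewarm, cool to around 7°C across 60 seconds and check touch sensitivity. Incidence will be responding filaments over all those tried, aiming for 100 or more per mutant.

Stroked units, cooled from the same temperature, remain my only estimate of prevalence and get their own plot. I'm borrowing this approach from skin, so wild-type tongues must first show that it works here. Any sparse genotype difference will also need antagonist confirmation.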